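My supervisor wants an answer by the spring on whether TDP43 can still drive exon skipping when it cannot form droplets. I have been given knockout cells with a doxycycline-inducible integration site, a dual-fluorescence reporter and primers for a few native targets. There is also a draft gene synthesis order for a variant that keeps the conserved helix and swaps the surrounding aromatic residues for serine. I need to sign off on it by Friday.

That order removes too much. It takes out the two flanking tryptophans, which help splicing but are unnecessary for droplets, so poor rescue would tell me little even with the helix present. I will rewrite it so that only the phenylalanines in the C-terminal disordered segments become serine, which should stop condensation and leave most skipping intact. A separate tryptophan mutant will test their contribution. I will tune induction to match protein levels and verify which variants condense. If the phenylalanine variant stays dispersed and rescues, these exons do not need visible droplets in my cells.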